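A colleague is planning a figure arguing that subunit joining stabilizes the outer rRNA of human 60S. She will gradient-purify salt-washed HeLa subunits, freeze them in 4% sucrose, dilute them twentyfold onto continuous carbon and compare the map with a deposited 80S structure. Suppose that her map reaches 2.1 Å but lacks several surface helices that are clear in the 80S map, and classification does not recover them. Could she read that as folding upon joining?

That result would not yet support the figure, because the maps differ in handling as well as in subunit joining. At her sucrose levels, frozen 60S can aggregate and lose peripheral rRNA order, carbon support notwithstanding. The 2.1 Å value speaks mainly for the core, and absent density cannot separate movement from damage.

She should divide a new pool, keeping her routine for one half. The other should be concentrated and frozen in about 12% sucrose, then plunged at 200 nM with 1.2% sucrose. These levels give a better-ordered periphery, although the evidence is limited and does not identify the stage responsible. Adding sucrose to her old thawed stock would therefore be an incomplete test.

She should next assess clumping on duplicate grids and view both reconstructions at about 6 Å, using the same number of particles. Helices that return in free 60S evidently do not need the small subunit to fold. Helices that stay missing still do not prove her model. She should run this control and withhold the claim unless independent evidence supports it.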